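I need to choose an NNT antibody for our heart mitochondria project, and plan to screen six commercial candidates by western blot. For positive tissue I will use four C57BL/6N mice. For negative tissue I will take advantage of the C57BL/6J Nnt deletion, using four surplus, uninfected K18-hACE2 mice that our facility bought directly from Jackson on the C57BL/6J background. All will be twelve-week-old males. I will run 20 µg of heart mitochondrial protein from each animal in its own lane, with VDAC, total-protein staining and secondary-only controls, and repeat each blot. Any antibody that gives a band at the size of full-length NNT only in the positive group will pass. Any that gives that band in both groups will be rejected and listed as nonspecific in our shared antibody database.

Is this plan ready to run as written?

My rejection rule depends on all four negative hearts lacking full-length NNT. The C57BL/6J deletion removes exons 7 to 11, so a homozygous animal cannot make it, and any shortened product should run at a different size. Heart mitochondria are rich in NNT, so the 6N positives should be clear. Age and sex are matched, VDAC and total protein cover loading, and the secondary-only blots cover signal from endogenous mouse immunoglobulin.

But I am inferring the deletion from a background label. K18-hACE2 is a congenic line, originally made in mice with both C57BL/6 and SJL ancestry and then backcrossed. An intact Nnt allele could have come from SJL, or from any other B6 substrain used along the way. Breeders select for the transgene, which says nothing about which Nnt allele has persisted. Repeated crossing to 6J makes the deletion likely, but buying directly from Jackson only rules out mistakes in our own breeding. It doesn't establish that these four are homozygous, and they need not all be alike.

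The transgene itself is not much of a concern. The mice are uninfected, and human ACE2 cannot restore missing exons. One intact Nnt copy, however, should give a substantial band in heart mitochondria. A good antibody would then detect it in both groups, and I would list that antibody as nonspecific for everyone who uses the database. Repeating the blot would reproduce the error. Separate lanes might expose a single carrier, but would help much less if all four carried the allele. Six antibodies failing together might make me suspicious, though I could also end up rejecting the sensitive ones and passing a weak one that misses the reduced band.

I can't say that these mice carry intact Nnt, and they may well be fine. I am sure that the label is too little evidence for rejecting antibodies when a day's PCR would settle it. Before preparing mitochondria, I will genotype ear tissue from all eight mice for the intact and deleted alleles. Only homozygous deletion animals will count as negatives, with ordinary C57BL/6J males replacing any that fail. Then the screen can run as written.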